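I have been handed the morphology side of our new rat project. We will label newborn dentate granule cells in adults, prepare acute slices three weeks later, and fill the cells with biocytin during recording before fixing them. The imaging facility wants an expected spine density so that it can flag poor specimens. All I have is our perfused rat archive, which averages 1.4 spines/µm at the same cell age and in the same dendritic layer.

These counts will come from young dendrites that have been sliced, patched and filled while alive, whereas the archived ones were fixed in place. In mice, such cells can show a little over half the perfused density despite bright fills. New spines may retract, although that is unproven. Spine gains in sliced CA1 concern unpatched neurons of another type, so I cannot use them to justify a higher target.

If I give the facility 1.4, it may reject perfectly typical fills. My provisional estimate is 1.4 × 0.56, or about 0.8 spines/µm. Factors of 0.4 to 0.75 give roughly 0.55 to 1.05, but the mouse evidence is thin and rats could fall outside that range. I will not make it a rejection rule yet.

First I need a rat pilot matched for age and layer, with time since slicing, filling duration and fixation held constant. Dividing mean filled density by mean perfused density will give our own factor. I will keep the two datasets separate and check whether any later treatment ratios agree between them.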